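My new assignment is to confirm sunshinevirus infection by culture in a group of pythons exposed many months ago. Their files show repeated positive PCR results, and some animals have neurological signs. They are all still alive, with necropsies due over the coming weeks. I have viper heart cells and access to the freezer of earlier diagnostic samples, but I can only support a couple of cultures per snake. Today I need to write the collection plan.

Most people would reach for the brain, and that was my first thought too. But a lesion tells me where damage occurred, which need not be where infectious virus remains. After months of infection, brain is reliably abnormal and still a poor culture specimen. Lung disappoints as well, despite its inclusions. I could use up everything on those two and recover nothing.

What does continue is shedding, and I can sample that repeatedly. So the work starts now, with a combined oral-cloacal swab into buffered saline every week and a portion frozen. If a euthanasia is brought forward, I'll swab several times first. I also want every archived swab, since loads wander and tend to be lower after seven months or so.

Then comes the decision that counts. I'll compare each snake's swabs by qPCR and give its first culture to the strongest, whatever its date. I have no established threshold to aim for. Occasional faint positives with negative blood would make me wonder about contamination from a cage-mate, though I'd retest because blood can take weeks to turn positive.

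Swabs are dirty, but I can handle that by vortexing, clarifying, filtering through 0.45 µm, and adding antibacterial and antifungal agents to the medium.

For culture two, I'll homogenise liver and kidney together at necropsy and clarify the pool. Brain and lung go to histology, and spare fluid and tissue go into the freezer.

I'll passage roughly weekly, look for syncytia, and test supernatants by qPCR, with uninfected animals' samples running in parallel. Two failures would send me back to another high-load swab, because negative tissues don't rule out infection.

My report can claim infectious shedding from a swab isolate, but nothing about virus inside lesions. This ranking has only slender support, all from carpet pythons, so I'll log recovery by specimen type.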